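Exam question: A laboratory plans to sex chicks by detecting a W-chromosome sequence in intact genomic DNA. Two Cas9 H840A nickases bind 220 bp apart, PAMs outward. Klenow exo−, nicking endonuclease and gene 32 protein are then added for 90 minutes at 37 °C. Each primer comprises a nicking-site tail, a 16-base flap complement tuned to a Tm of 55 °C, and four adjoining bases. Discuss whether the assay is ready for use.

Model answer: The design places nearly all of each primer's binding strength within a region held by a protein. That serves for the first priming event, but later priming needs a copy of the region. If the protein blocks the approaching polymerase, the copy omits it, however carefully its sequence was chosen.

In this system Klenow appears unable to push past the opposite Cas9, an explanation inferred from primer requirements. First-round strands would end at the inner edge of the far protospacer and pair with only four bases of the second primer. Gene 32 protein lowers the stability further. Exponential amplification would fail, and females, which carry the W chromosome, would be reported as males.

The assay is not ready, because the wrong segment has been tuned. Flap complements work across about 40–56 °C, whereas the 3′ overhang must, as an empirical rule, exceed 50 °C when calculated by itself. The laboratory should extend both four-base overhangs along the flanking sequence until they meet that value, typically at 15–25 bases. It should then test known female DNA, which should amplify, beside male DNA and a reaction lacking Cas9, which should give no specific product.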